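A microbiologist would naturally expect a favourite laboratory strain to represent its close relatives. Yet one such group B Streptococcus lacks a DNA-methylating system that most of its lineage carries, and so understates their expression of the gene nanR.

Sleep researchers meet something similar. A stock-center worm mutant, ceh-17, sleeps about normally around moulting, so the gene looks dispensable. Cross it to wild type and a deficit emerges, which its background had concealed. Both stocks bring more to the experiment than their labels declare.

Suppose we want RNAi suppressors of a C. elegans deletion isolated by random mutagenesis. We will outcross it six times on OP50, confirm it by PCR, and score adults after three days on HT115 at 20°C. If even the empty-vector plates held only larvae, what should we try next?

We would be trusting an inherited stock under conditions where nobody had vetted it. Unlisted defects can surface there and be credited to the listed one. Our deletion is the label, like ceh-17, although here the background would create a phenotype instead of hiding one. Simply waiting longer could yield suppressors of the wrong mutation.

A background mutation can be nearly silent on OP50 and severe on HT115 without any RNAi. Losing the copper importer chca-1 roughly doubles development time there. So time several outcrossed lines, wild type and an independent null on both foods, for at least five days. Start from bleached eggs, since even 1% OP50 can mask the defect. Screen with a line that matches the independent allele on pure HT115, or with that allele itself.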